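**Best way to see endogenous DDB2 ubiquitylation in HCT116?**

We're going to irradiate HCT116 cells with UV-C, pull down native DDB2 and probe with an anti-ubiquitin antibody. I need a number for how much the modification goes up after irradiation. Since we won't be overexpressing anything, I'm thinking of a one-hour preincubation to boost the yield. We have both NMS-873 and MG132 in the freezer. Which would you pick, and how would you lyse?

I'd start with neither. In cultured human cells, a one-hour preincubation with 10 µM NMS-873 or 50 µM MG132 strongly suppresses the DDB2 ubiquitylation that UV triggers. You could end up underestimating the increase or missing it entirely. The drugs probably tie up free ubiquitin before you irradiate, but whatever the cause, skipping them avoids the suppression.

You may have heard that NMS-873 increases the amount of DDB2 at lesions. It does, but overall DDB2 ubiquitylation goes down at the same time, so that is no reason to expect a better blot.

Here is a workable procedure.

1. Expose one plate to 30 J/m² UV-C, and handle a second identically with the lamp off.
2. Return both to the incubator for 15 minutes.
3. Lyse in denaturing buffer containing 1% SDS. This separates DDB2 from partners whose own ubiquitin would muddy the result.
4. Dilute the SDS to a level your nuclease and antibody tolerate, and digest with Benzonase at 0.25 U/µL.
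5. Immunoprecipitate DDB2, then blot the eluates for ubiquitin and for DDB2.
6. Measure the ubiquitin smear over the same size range in every lane, and divide it by that sample's recovered DDB2.
7. Divide each result by the value for the unirradiated, drug-free plate. The figure for the irradiated plate is your fold increase.

Results with these compounds aren't uniform between labs, so check your HCT116 cells before building either into the protocol. Give the two plates above vehicle, and add two inhibitor-treated plates, irradiating only one. Normalize all four to the same unirradiated vehicle sample, which keeps any drug effect on the baseline visible. Then subtract the no-UV value from the UV value for each treatment.

If that difference is as big or bigger with the inhibitor, you're free to use it at that dose and timing. If it is smaller, leave both tubes in the freezer and take your number from the vehicle plates.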